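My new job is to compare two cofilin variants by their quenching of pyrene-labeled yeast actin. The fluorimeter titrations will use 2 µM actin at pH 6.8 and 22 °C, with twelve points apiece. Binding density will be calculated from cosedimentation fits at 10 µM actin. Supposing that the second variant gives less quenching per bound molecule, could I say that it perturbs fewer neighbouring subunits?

Only one axis of that plot would be observed. The other would be a forecast, made from a mixture five times richer in filaments. Empirical binding parameters carry no guarantee beyond the conditions of their fit, and any failure of the forecast would look like a property of the protein.

I know that such forecasts can run about twofold high for one actin-binding fragment and hold for its close relative. That rests on little evidence and has no explanation, so for cofilin I can only suspect it. Still, if my second variant occupied 10% of subunits where I assumed 20%, its quenching per molecule would come out halved. I would report a shorter reach when there was simply less protein on the filament.

The claim therefore needs occupancy measured for each variant as it is in the cuvette. I'll cosediment both with 2 µM pyrene actin, in the same buffer at 22 °C, at all twelve points. Using 100 µl will give me as much actin as 20 µl at 10 µM. I'll still account for ligand depletion, though no such arithmetic can show whether the constants transfer. Then I'll replot quenching against cofilin per pelleted subunit, and interpret only a difference that survives.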